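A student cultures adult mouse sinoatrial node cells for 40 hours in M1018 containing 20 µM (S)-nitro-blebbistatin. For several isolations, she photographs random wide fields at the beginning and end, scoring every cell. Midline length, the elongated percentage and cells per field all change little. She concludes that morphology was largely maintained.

When does the usual before-and-after comparison mislead?

It misleads when chosen cells represent the culture. In 10 mM BDM, a few stay handsome while the population shortens and rounds. Labs' results vary, so check whole fields yourself.

Does that problem apply here?

No. She used a supplement that preserves length and spindle fraction, and she scored every cell in random fields.

What should she do next?

She should report her conclusion as planned, showing length and 100 × elongated cells / all cells at both times.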